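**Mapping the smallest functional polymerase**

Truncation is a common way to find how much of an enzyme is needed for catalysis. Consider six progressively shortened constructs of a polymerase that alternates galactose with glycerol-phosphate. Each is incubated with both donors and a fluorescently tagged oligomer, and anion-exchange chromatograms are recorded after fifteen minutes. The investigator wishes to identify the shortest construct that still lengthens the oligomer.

Most workers first search the traces for a series of later peaks, reasoning that every repeat adds a negative charge. Yet the neutral galactose advances elution and can offset the delay from glycerol-phosphate. Chains longer by five or more repeats may nearly co-elute with the starting oligomer, so a sluggish construct is wrongly discarded.

Short extensions are better scored on a 25% polyacrylamide gel whose resolution has been checked with known short products. Use 25–50 nM construct, 50–250 µM oligomer and 5 mM of each donor. Run parallel reactions with full-length enzyme, without enzyme, without oligomer and with each donor singly. Quench, dilute twofold with 2 M sucrose, and load beside the starting oligomer. Photograph the fluorescence, then apply Alcian blue and silver stain, which alone may overlook the shortest chains. An oligomer-dependent ladder or smear, distinguishable from the starting material and single-transfer bands, marks a functional construct.

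Anion exchange remains suitable for single transfers and for longer polymers. When both donors are present, however, a stationary peak cannot establish that a truncation has abolished activity.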